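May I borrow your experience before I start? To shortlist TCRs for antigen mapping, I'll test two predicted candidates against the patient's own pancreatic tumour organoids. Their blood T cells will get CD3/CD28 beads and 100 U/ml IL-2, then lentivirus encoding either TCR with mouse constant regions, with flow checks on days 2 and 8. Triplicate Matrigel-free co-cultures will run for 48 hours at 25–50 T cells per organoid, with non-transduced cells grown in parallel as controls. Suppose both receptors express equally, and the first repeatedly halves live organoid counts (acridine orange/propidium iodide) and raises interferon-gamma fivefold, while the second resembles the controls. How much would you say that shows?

The first question is whether engineering alone could produce the effect. Non-transduced cells share the beads and IL-2, but have neither met lentivirus nor expressed a part-mouse receptor. The second TCR closes that gap, since it brings the same procedure, constant regions and expression level, yet behaves like the controls. A generic engineering effect large enough to halve organoid counts would have appeared in that arm too, so this explanation does not hold up.

A receptor-specific artefact could arise if the first TCR's chains paired with endogenous chains and created new specificities. However, mouse constant regions favour pairing with each other, and residual hybrids would differ from cell to cell in a polyclonal population. They are unlikely to supply enough organoid-reactive cells to explain both repeated killing and a fivefold rise in interferon-gamma.

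The remaining question is what is being recognised. Autologous material removes ordinary alloreactivity, and omitting Matrigel makes mouse matrix proteins an unlikely target. The antigen could still be shared with normal tissue, but that is for mapping to resolve and does not undermine the shortlist.

The result would therefore be good evidence that the first TCR confers recognition and killing of this patient's tumour organoids in vitro, and it should go forward to antigen mapping. HLA blocking would be a useful first step in that work. The result would not yet establish the peptide, the restricting allele or tumour exclusivity. The second TCR can reasonably be set aside as showing no detectable reactivity under these conditions, although it might recognise an antigen that these organoids do not present.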